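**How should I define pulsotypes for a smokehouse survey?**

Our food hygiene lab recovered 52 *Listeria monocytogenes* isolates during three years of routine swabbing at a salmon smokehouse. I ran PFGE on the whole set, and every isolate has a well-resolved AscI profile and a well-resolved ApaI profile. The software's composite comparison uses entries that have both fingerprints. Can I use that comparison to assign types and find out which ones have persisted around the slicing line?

**Best answer:** A requirement for two fingerprints biases a persistence survey when some strains cannot supply one of them. This happens in *L. innocua*, where whole clones, including long-term residents, may type well with AscI and give nothing usable with ApaI. Your *L. monocytogenes* isolates all produced both profiles, so the composite excludes none of them and is the right comparison to use.

Normalize the gels against your size standard and check the band assignments by eye. Build the dendrogram with the Dice coefficient and UPGMA at 1.5% position tolerance. Assign one pulsotype to each distinct combination of AscI and ApaI patterns. Where ApaI splits an AscI group, keep the split, because that extra discrimination is why you ran a second enzyme.

Choose your definition of persistence before looking at the dates. Recovery over six months or longer is a reasonable choice. For each pulsotype, report the first and last isolation and the sites involved. A recurring type might live in the slicer or arrive repeatedly on raw fish, and the gels alone cannot distinguish those explanations.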